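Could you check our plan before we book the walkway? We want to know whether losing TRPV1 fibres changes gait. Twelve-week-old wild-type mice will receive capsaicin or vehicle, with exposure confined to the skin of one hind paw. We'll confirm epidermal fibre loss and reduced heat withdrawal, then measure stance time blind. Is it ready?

Targeting by one molecule always raises the possibility of hitting other cells that share it. With Trpv1-Cre, that happens because embryonic expression permanently marks back-muscle proprioceptors contacting the median motor column. Those differ from limb proprioceptors, so a Cre ablation needs checks of thoracic ganglia, back muscle and that column, however normal the legs look.

That route requires something to turn prenatal expression into lasting vulnerability, and your mice have no recombinase. Capsaicin acts on channels present at treatment, in skin that back proprioceptors don't supply.

Go ahead without trunk histology. Randomise the treatments, confirm denervation as planned, and compare stance times at matched walking speeds.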